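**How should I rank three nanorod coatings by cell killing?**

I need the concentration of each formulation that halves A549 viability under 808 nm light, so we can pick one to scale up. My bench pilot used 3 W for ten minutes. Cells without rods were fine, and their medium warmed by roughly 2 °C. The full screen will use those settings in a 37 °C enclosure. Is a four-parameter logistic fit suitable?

That fit is suitable, but reset your power first, because 3 W will probably harm cells without any rods. Starting at 37 °C can shrink laser tolerance around three- to fivefold. All your coatings could then look potent, and normalizing to injured laser-only wells won't repair the ranking. Your small temperature rise offers little reassurance, even converted into thermal dose, as it may miss heating at the cell layer.

Inside the enclosure, try rod-free wells at 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W under the exact screening conditions. Do go as low as that tenth, since 1 W might already be excessive. The size of the drop has little cross-instrument support, so this plate is your check.

Next day, compare blank-subtracted metabolic readings with equally warmed dark wells, count cells and stain for death. Stay under the first downturn, with 90% viability or better in three repeats.

Now run your coatings at concentrations that are nontoxic in the dark, washing before illumination. Include untreated, light-only and rod-only controls, then fit your curves.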